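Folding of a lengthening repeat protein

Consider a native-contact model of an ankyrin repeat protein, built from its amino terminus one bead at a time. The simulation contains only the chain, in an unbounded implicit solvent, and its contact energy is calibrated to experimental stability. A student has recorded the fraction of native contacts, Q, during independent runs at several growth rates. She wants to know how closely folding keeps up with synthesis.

The usual approach treats growth as a race against folding, so that faster addition leaves Q lower or unchanged. Its flaw is that it omits transport, which matters inside a ribosome tunnel. There, residues supplied faster than the chain can diffuse toward the exit appear to accumulate and make extra contacts.

This chain, however, grows in open solvent. No walls hold earlier residues near the newest one, and there is no channel to clear. The ordinary interpretation applies, and the student needs no escape-time measurement or test of tunnel occupancy.

She should average Q at each length for each rate, calculating standard errors across independent runs. She should then equilibrate chains of selected fixed lengths and calculate the lag as equilibrium mean Q minus mean Q during growth. A positive lag that shrinks with slower addition means that structure needed more time to form. A lag indistinguishable from zero means that folding keeps pace, as far as Q can show. These conclusions describe unconfined growth, and the rates would need checking again if she later added a ribosome.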